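Dye imaging is meant to show how well two peptides mix within a fiber. Yet exchanging their dyes can change the answer, probably because each dye disturbs each peptide differently. Unlabelled samples are needed to rank the mixing.

In yeast genetics, a mutant cell-cycle protein relieves certain defects in finishing mitosis, but reportedly worsens them when it carries a detection tag. Nobody knows why. In both cases, a label's effect depends on what it is combined with.

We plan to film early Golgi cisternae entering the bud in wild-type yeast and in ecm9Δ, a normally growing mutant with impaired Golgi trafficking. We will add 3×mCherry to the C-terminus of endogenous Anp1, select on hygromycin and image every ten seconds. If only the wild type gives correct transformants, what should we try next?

Here too, a label meets a second alteration, and an attachment that is harmless alone may be costly in combination. The carrier is Anp1, an enzyme subunit that helps build the wall. Its tag probably weakens it slightly, beyond what the deletion strain can bear. Repeated transformation risks selecting suppressors or shortened tags.

Removing or shrinking the tag would leave a separate problem. Anp1 and Mnn9 both resist tagging in ecm9Δ, but both are also depleted from its Golgi, so dim cisternae could enter buds unseen. Change to a marker outside the impaired pathway.

1. Skip Mnn9, and also Vrg4, which supplies these enzymes.
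2. Use Yol107w with C-terminal 3×EGFP, which both strains tolerate.
3. Transform both in parallel, with SEC7 as a tagging control.
4. Confirm the compartment against Anp1 in wild type.
5. Measure total and punctate fluorescence in both strains before scoring entry into buds.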